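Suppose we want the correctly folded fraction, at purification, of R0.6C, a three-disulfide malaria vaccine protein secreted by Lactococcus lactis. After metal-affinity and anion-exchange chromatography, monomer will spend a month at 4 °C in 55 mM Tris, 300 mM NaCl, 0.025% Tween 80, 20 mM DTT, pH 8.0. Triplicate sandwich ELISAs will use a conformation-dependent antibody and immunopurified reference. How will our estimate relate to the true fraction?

A month at 4 °C might be tolerable for a purified, disulfide-stabilised protein, but this buffer contains 20 mM DTT. At pH 8.0, that is a large excess of active reductant, with ample time to open the disulfides that hold the conformational epitope together. DTT gradually oxidises in air, but any disulfides that re-form need not pair correctly. The antibody will therefore miss molecules that were properly folded at purification, and triplicates will simply reproduce the loss. Assay fresh monomer, or freeze aliquots without DTT. As planned, against an intact reference, the estimate will fall well below the true fraction, possibly close to zero.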